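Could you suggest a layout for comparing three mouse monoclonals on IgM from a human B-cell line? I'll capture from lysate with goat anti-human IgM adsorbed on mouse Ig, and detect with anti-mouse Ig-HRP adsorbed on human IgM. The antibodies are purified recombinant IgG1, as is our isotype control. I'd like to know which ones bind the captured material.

This sandwich gives misleading hits when samples contain mouse IgM, which can score regardless of specificity even with adsorbed reagents. Your samples are purified IgG1, so the ordinary assay is appropriate. Coat, block and add lysate, then titrate the three antibodies and the isotype control over the same concentrations in duplicate. Include wells without lysate and wells without primary antibody. Wash, add your conjugate, wash again and develop. Read a lysate-dependent signal that rises with concentration above the isotype control as binding, and proceed with those antibodies.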